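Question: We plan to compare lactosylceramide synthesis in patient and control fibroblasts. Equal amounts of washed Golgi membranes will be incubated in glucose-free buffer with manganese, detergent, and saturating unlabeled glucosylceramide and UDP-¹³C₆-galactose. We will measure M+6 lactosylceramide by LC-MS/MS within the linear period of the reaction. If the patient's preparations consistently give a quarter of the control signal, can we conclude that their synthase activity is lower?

Best answer: When synthesis is measured in a stripped-down solution, ask whether low output could reflect poor nourishment. Intact fibroblasts given heavy galactose reportedly label much better with 25 mM glucose than with little or none, probably because they need it for energy and precursors.

That explanation requires a living cell that has to make its own substrates. You have washed membranes, with both substrates provided in excess, and the activated sugar brings the energy for its own transfer. Glucose has nothing to contribute. Likewise, whole cells make mostly M+12 product because label enters both hexoses, whereas your acceptor arrives with its glucose unlabeled.

So yes, that outcome would indicate lower lactosylceramide synthase activity in the patient's membranes. Keep the buffer as it is, monitor M+6, and report product per minute per milligram of protein.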